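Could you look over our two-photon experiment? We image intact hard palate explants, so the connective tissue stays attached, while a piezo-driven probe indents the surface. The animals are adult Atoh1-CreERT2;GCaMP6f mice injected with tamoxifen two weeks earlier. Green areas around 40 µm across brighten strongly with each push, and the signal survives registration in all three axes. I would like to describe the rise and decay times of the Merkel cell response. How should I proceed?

Find out which cells occupy those areas before fitting any curves. A Merkel cell body is only about 9–12 µm wide, and in adult palate your driver may label mostly other epithelial cells. They produce real, often larger, calcium responses to compression. Neither optical sectioning nor registration tells you which kind you recorded.

First, fix the explants and stain for GFP and keratin 8 (K8), a Merkel marker. Divide the double-positive area by the total GFP-positive area. The warning about this driver rests on little material, so a high value would justify keeping your line.

If the value is low, move to VGLUT3-Cre with GCaMP6f and repeat the stain. That driver also labels some sensory neurons, so keep nerve endings out of your outlines in these intact explants.

Then outline individual cell bodies, drop defocused frames, subtract background, and fit your kinetics to (F − F0)/F0, with F0 taken before the push. From the existing movies, assign time constants to Merkel cells only where you can confirm K8 in the very cell that responded.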